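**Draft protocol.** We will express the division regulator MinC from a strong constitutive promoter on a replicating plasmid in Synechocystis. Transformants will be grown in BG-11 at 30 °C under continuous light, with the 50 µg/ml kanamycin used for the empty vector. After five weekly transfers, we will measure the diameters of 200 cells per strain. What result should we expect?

**Comments.** The selection level comes from a plasmid with no cargo, while the new cargo is something cells need in the right amount. Heavy selection probably rewards extra plasmid copies, and may thereby raise such a protein beyond what is survivable.

Excess MinC should hinder division and enlarge the cells, but at this dose the cultures might collapse before week five, inviting the mistaken conclusion that MinC overexpression can never be maintained. For Synechocystis this is only a suspicion. In Fremyella diplosiphon, however, strong plasmid expression of the shape regulator BolA lowers the sustainable dose from 50 to about 3.5 µg/ml, and early growth can give an estimate about four times too high. Your threshold needs its own test:

1. Select transformants on low-dose plates as well as the usual ones.
2. Set up twofold dilutions from 50 to about 1.5 µg/ml, with plasmid-free cells at each.
3. Subculture several times, checking supernatants for blue pigment released by lysis.
4. Choose a dose that retains the plasmid without lysis. If plasmid-free cells survive it, use early passages and verify the plasmid frequently.
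5. Grow both strains at that dose, confirm excess MinC by immunoblot, and measure diameters.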